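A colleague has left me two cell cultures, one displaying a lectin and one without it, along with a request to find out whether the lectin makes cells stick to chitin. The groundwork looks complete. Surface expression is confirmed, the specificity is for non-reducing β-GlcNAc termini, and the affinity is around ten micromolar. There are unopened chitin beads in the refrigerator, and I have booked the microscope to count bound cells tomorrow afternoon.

Would I believe a negative? Not with beads straight from the bottle. Long, tightly packed chains may leave so few termini within reach that a cell never gets several weak bonds working together, however much lectin it carries.

So I will split the beads, give half a limited chitinase treatment to open up new termini, and rinse off the freed sugars, which would compete. The other half stays untreated, and both cultures meet both halves. The evidence for this is slim, but if only the lectin cells coat only the treated beads, I will have avoided a false negative.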